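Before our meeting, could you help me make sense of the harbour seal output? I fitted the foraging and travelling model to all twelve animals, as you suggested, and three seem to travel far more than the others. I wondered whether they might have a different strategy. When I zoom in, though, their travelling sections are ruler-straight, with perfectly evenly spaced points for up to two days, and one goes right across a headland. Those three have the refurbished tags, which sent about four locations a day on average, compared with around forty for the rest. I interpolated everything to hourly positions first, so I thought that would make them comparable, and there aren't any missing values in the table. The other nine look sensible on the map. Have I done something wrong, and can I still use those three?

The extra travelling is almost certainly an artefact of the interpolation, which is an easy trap to fall into. At four locations a day, at least five in six hourly positions are filled in. They lie evenly along straight lines, and steady movement without turning is just what the model calls travelling. That also explains the headland crossing.

You can still use those three for broad range and distance from haul-outs, but probably not for hourly behaviour. Before we meet, I would do the following:

- Plot the real locations over the classified tracks. The suspicious sections should coincide with the gaps.

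- Split all twelve tracks wherever a gap exceeds about three hours, and interpolate only within segments, keeping those with roughly twelve or more hourly positions. Even the good tags may have some long gaps.

- Refit using the nine good animals, with haul-out periods removed, and treat that as the main result. Their current labels may shift, because the artificial lines helped define the states. Repeat with two- and four-hour gap limits to check that the choice matters little.

- See what survives from the other three. If their locations came in bursts, some segments may be usable, though not for overall time budgets, since transmission depends on what the seal is doing.

If little survives, you could fit a continuous-time model in crawl and use multiple imputation in momentuHMM to carry the positional uncertainty through. It cannot recover behaviour within a two-day gap, though, so I would be comfortable excluding them from this analysis on the stated grounds of location rate.

For a direct check, thin two good tracks to the timing of a refurbished tag, then interpolate and classify them as before. If those seals become travellers too, you have shown that the tags alone can produce the difference. Bring that plot if you have time, along with the gap lengths for each seal.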